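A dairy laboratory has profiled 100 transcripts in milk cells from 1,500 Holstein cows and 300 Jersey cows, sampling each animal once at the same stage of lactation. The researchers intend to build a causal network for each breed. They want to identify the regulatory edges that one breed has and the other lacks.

The fivefold gap in sample size gives the breeds unequal detection power. Let p(n) be the chance of recovering a real edge from n cows, which generally grows with n. An edge's frequency across resampled fits roughly tracks it.

A shared edge yields a difference near p(1500) − p(300), so weak ones masquerade as Holstein-only. A true Holstein-only edge yields about p(1500), ignoring false detections. Matching sizes pushes the first quantity toward zero but lowers the second to p(300). The algebra does not settle this trade, but in practice the lost signal usually dominates. Hence, resample both breeds at full size with replacement and use:

Holstein-only score = f(Holstein bootstrap) − f(Jersey bootstrap).

A Jersey-only edge yields p(300) minus its spurious Holstein frequency. Repeatedly drawing 300 Holsteins without replacement preserves the first term and tends to reduce the second, typically maintaining or raising AUROC. Hence:

Jersey-only score = f(Jersey bootstrap) − f(Holstein subsample).

This argument is heuristic and ignores hidden confounders and differences in edge strength. Verify the rankings and select cutoffs using simulated herds with known networks.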